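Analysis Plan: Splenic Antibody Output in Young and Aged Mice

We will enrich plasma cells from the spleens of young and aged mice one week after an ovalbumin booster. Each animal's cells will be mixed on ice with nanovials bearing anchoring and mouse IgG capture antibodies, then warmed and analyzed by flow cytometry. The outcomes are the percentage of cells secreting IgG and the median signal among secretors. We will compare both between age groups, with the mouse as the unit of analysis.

Samples will qualify for analysis only if stray IgG was intercepted during loading. Even chilled plasma cells release enough to label neighboring nanovials permanently, so a spleen rich in secretors could also yield more false positives and distort the age comparison.

We will add 1.4 µg of unconjugated anti-mouse IgG in 5 µL to 250,000 cells in 50 µL, giving about 25 µg/mL, before any contact with nanovials. The blocker must not recognize the coating antibodies. After an hour of cold loading, we will remove it with two cold 1 mL rinses on a 20 µm strainer so that it cannot compete during capture. Secretion will run for 30 minutes at 37 °C, since saturation could conceal differences between groups.

Nanovials holding surface IgM-positive or IgA-positive cells will serve as negatives. Their 90th percentile will define positivity, which passes 10% of them by construction.

Support for this dose is limited and comes from cultured human cells. We will first load mouse cells with and without blocker, checking that negatives dim while bright secretors remain bright.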